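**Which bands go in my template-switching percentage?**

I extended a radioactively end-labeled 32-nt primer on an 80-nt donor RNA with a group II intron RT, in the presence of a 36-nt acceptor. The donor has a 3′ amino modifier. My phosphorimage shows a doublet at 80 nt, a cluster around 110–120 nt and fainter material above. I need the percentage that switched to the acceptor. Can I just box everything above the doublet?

**Best answer**

That box gives you an upper bound. These enzymes can jump to a second donor despite the amino group, entering at its end or internally, and an internal entry can land right in your cluster. Free primer may also start directly at a template end: 32 plus 80 gives 112 nt with no switch at all. You need sequence to learn how much of each band contains acceptor.

First, run the full reaction beside a no-acceptor control and a primer-plus-acceptor control, and check annealing on a native gel. Examine the no-acceptor lane near 116 nt as well as 160 nt. Extra donor should reduce free primer, but it also adds competing targets.

Measure the doublet and call it U. This includes completed copies with non-templated additions, but excludes primer and incomplete copies. Split everything longer into size regions and measure each intensity, I. Each molecule has one label, so don't correct for length.

Now comes the essential step. Cut out and sequence every region, using amplification that doesn't depend on acceptor sequence. About 100 independent reads per region give fractions within roughly ten percentage points. Score c, the fraction of reads beginning with a properly primed, complete donor copy, and a, the fraction of all reads in which such a copy continues into acceptor. Allow a few extra junction bases, usually A. Count each molecule once, and say whether acceptor reached after a second donor copy qualifies. Then sum over regions:

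Percent switched to acceptor = 100 × Σ(I × a) / [U + Σ(I × c)]

Finally, compare the inferred donor-derived signal with your no-acceptor lane. Expect only rough agreement, since the templates compete for enzyme. If both show negligible side products, intensities suffice under those conditions. Subtracting that lane without sequencing is only approximate.

The evidence for mixed bands is limited to one enzyme with primer in slight excess. The formula is unvalidated, and amplification or cloning can skew the fractions.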